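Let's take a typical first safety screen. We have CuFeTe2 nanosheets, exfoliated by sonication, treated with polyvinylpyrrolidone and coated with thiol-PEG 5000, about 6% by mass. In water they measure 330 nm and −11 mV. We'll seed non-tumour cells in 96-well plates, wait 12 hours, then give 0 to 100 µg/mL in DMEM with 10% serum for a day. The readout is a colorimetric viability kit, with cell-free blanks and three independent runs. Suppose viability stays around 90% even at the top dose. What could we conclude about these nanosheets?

We could conclude that the nanosheets have low cytotoxicity towards these cells over 24 hours, at concentrations up to 100 µg/mL. Viability of around 90% is comfortably above the 70% commonly used to flag a cytotoxic effect, and any half-maximal toxic concentration lies above the range we tested.

Since we measured size and charge in water, we might wonder whether the sheets clump in culture medium, and whether that could make them look safer than they are. A potential of −11 mV gives little electrostatic protection, and the salts in DMEM will screen it further. These sheets, however, rely mainly on their polymer coating to keep them apart, and that steric barrier is fairly insensitive to physiological salt. The PEG is anchored through its thiol, so dilution should not readily strip it, and adsorbed serum proteins often help to keep particles dispersed.

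For clumping to hide toxicity, it would have to keep the material away from the cells or greatly reduce its reactive surface. Our cells lie at the bottom of the well, so aggregates would settle onto them and, if anything, raise the delivered dose. Loose clumps also remain open to the medium and can still release ions. Some aggregation would therefore be unlikely to turn a toxic material into one that leaves 90% viability, and behaviour in serum-containing medium is what we set out to test anyway.

The cell-free blanks let us subtract the dark sheets' own contribution to the colour, and three independent runs tell us how reproducible the result is. We would report about 90% viability at 100 µg/mL after one day, with its spread across runs. The nanosheets pass this first screen, and we can move on to activity tests within that range and to longer exposures in other cell types.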